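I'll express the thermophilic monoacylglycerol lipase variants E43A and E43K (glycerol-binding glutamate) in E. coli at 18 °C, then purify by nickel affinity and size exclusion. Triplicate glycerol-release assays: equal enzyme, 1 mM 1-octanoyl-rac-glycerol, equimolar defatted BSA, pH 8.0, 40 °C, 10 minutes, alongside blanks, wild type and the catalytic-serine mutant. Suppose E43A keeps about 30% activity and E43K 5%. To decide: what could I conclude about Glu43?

The blanks and catalytic-serine mutant define background glycerol, including any from contaminating E. coli esterases. Activity above that level belongs to the variants, so at equal enzyme E43A is down about threefold and E43K about twentyfold.

Could those losses simply reflect misfolding? Roughly 70% and 95% of the respective preparations would have to be inactive for that reason. These are single changes at a ligand-accessible position in a thermophilic protein, expressed cool and assayed for only ten minutes at 40 °C, where it should have ample stability to spare. Size exclusion also removes aggregates, and matching the amount of purified enzyme cancels differences in soluble yield. For protein taken from the same elution peak as wild type, gross misfolding is an unlikely explanation, and a local effect is the sensible reading.

Alanine removes the carboxylate and its hydrogen bonds to glycerol. Retaining 30% activity shows that the reaction works without them, whereas removing a core catalytic residue usually costs orders of magnitude. If the readings approximate initial rates, the loss corresponds to roughly 3 kJ/mol, which fits a modest hydrogen-bonding contribution. Lysine removes the same contacts while adding a longer, positively charged side chain, so its larger effect fits a less accommodating head-group pocket, through charge, crowding or both.

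A single substrate concentration does not separate a higher Km from a lower kcat, so the claim should be phrased in terms of activity.

I could conclude that Glu43 is important but not essential for hydrolysis of 1-octanoylglycerol. Its removal is moderately harmful and its replacement by lysine is poorly tolerated, consistent with a role in binding and positioning the glycerol head group.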